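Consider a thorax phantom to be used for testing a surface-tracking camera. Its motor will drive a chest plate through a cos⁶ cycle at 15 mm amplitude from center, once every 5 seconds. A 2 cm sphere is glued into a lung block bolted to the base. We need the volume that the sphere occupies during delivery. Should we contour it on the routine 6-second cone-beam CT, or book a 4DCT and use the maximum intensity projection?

Start from what the volume represents. It is the union of every position that the target occupies. For a sphere of radius r moving along a line with amplitude A from center, that union is a cylinder with two rounded ends:

V = (4/3)πr³ + 2Aπr².

The first term is the sphere, and the second is contributed by its travel. When A is large and the motion dwells at exhale, a 6-second scan can lose most of the second term. That is when a scan of about 60 seconds or a 4DCT is needed.

Here the 15 mm belongs to the chest plate. The sphere is fixed to the base, so its own amplitude is zero and the second term vanishes. With r = 1 cm, V is about 4.2 cc. Every projection sees the sphere in the same place, and every 4DCT phase would too, so combining phases would add nothing to its volume.

Choose the routine fast scan. Threshold at −600 HU, edit at level −375 HU and width 625 HU, and use that contour.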